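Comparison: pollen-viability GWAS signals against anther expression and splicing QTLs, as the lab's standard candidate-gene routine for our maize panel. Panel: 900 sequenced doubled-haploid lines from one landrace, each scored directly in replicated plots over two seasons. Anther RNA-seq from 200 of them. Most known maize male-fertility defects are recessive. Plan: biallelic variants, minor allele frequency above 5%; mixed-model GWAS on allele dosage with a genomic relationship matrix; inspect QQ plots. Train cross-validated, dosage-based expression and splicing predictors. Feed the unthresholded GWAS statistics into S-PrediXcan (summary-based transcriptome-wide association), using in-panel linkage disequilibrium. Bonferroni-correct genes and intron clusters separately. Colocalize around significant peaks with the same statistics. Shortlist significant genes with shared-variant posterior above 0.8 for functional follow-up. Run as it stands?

My first concern is that fertility defects are mostly recessive, while the GWAS, predictors and S-PrediXcan all use additive dosage. In an outbred panel, that could cost considerable power. But these are doubled haploids, scored directly, so genotypes are effectively 0 or 2. With no heterozygotes, additive and recessive codings describe the same contrast. The RNA comes from the same homozygous material, so dosage means the same thing on both sides of the comparison.

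Severe defects may have been lost during line production, and the 5% filter excludes rare ones. That limits what I can discover without invalidating common-variant hits. At the threshold, I have about 45 minor-allele lines for GWAS and ten for RNA-seq. The molecular side will therefore miss weaker effects, but cross-validation identifies poor predictors, and I'm not treating absence from the shortlist as evidence against a gene.

Relatedness could produce associations even within one landrace. The relationship matrix addresses that, with QQ plots to reveal broad miscalibration. S-PrediXcan also needs its linkage disequilibrium reference and prediction weights to suit the GWAS population, and here all three come from one panel. Supplying unthresholded statistics preserves the variants that the predictors need.

The 200 RNA-seq lines also contribute phenotypes, so their errors could be correlated. For a null variant, the correlation between the two test statistics is roughly 0.47 times the residual correlation between expression and viability. It would be about 0.1 for a residual correlation of 0.2. That could nudge a borderline gene, but I wouldn't expect it to create a significant peak that also passes Bonferroni correction and colocalization.

Linked genes can share predicted expression, and even a posterior above 0.8 can't prove that a transcript mediates the effect. A variant might alter anther RNA because it damages pollen, for example. That would matter if I were declaring causal genes, but the output is a shortlist for the functional work that tests causality. Likewise, correcting genes and intron clusters separately at 5% each bounds the nominal combined error at 10%, which is reasonable for this purpose.

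The model fits these lines, and the evidence is appropriate for nominating candidates. I'll run it as it stands.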